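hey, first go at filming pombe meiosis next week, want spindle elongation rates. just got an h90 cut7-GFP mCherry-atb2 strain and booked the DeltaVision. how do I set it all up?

Grow the cells fresh, then spot a dense suspension on SPA or ME the evening before and leave it at 25°C for about 12 to 16 hours. Look for fused zygotes without spores. Mount them in EMM without nitrogen in a glass-bottomed dish coated with soybean lectin (0.2 mg/ml). A sealed 2% agarose pad also works if they won't stick.

Let the DeltaVision settle at 25 to 26°C for a couple of hours, and use the 60× or 100× oil objective, with UltimateFocus if fitted. Start with 11 to 13 sections 0.5 µm apart, 10% transmission and 50 to 100 ms per channel, every minute for three to four hours. Mark four or five fields with zygotes showing sweeping horsetail microtubules, which precede meiosis I. If bleaching is bad, take GFP less often, since mCherry gives you the length.

Measure pole-to-pole distance in 3D, because tilted spindles look shorter in projections. Plot length against time and fit the anaphase B slope separately for meiosis I and II, aiming for about 20 zygotes over three days.

Tagging Cut7 can weaken it enough that some meiosis I spindles collapse, even when growth and sporulation look fine. Score any collapses separately, and film an mCherry-atb2 strain with untagged Cut7 under the same conditions to compare rates and collapse frequency.

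Do a trial mating this week to learn the timing, and make spots a few hours apart for the real session. Check that filmed cells go on to sporulate like unfilmed ones, and reduce the light if they don't.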